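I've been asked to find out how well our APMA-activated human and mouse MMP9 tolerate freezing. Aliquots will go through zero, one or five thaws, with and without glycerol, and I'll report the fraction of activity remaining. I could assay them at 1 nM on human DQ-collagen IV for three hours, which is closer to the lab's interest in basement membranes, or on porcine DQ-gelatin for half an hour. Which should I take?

Whichever I pick has to serve two species' versions of an enzyme, and I can't assume that what one version cuts, the other will. A measurement of loss also needs a signal to lose. If an enzyme ignores the substrate from the outset, undamaged and ruined samples look alike.

That is the prospect with the collagen. At 1 nM, human MMP9 should give a rising trace, but the mouse enzyme reportedly gives nothing above the blank while remaining active on other substrates. Nobody knows why, and the evidence is slim. Still, my unfrozen mouse reference would probably sit at zero, leaving me to divide noise by noise, or to decide that the stock had died before I began.

So I'll take the gelatin, because the two enzymes can't be swapped on human collagen IV and both do cleave this. I'll use 25 µg/ml for 30 minutes, beginning with 0.25 nM human and 1 nM mouse enzyme. Before freezing anything, I'll run a dilution series of each to find where initial rate is proportional to concentration, so that losing half the activity will halve the slope. Then I'll subtract the no-enzyme slope from every sample and express each thawed aliquot as a fraction of its own species' unfrozen reference on gelatin.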